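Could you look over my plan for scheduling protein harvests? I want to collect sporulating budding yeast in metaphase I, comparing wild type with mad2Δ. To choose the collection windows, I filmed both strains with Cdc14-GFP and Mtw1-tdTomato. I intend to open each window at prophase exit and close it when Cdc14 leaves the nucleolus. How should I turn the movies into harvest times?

Your movies record two separate processes: kinetochores split into two clusters at metaphase I, and the nucleolus releases Cdc14. Wild type does these in that order, but mad2Δ often releases Cdc14 first. Your window could close before a mutant cell even reaches metaphase I. It would also open too soon, especially since mad2Δ takes longer to get from prophase exit to splitting.

Film both genotypes again with Rec8-GFP in place of Cdc14-GFP, because bulk loss of this cohesin still accompanies anaphase I in the mutant. In each cell, mark kinetochore reclustering (t0), splitting (t1) and the first frame of abrupt, sustained Rec8 loss (t2). Ignore the pericentromeric remnant, and check in each strain that t2 accompanies poleward separation.

Aim your harvests at the times when the most cells lie between t1 and t2. Tabulate t1 − t0 and t2 − t1 separately. Relative to prophase exit, expect the mutant's window to open later and stay open for less time, which one total would conceal.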